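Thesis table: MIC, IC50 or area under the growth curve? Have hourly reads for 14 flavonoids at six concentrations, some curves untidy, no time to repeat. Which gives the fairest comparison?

Use area under the curve. It tolerates untidy reads and captures partial inhibition, whereas six concentrations give coarse MICs and often shaky IC50 fits.

1. Subtract each well's first read, or matching compound-only blanks if you have them, since flavonoid colour and precipitate add absorbance.
2. Calculate trapezoidal areas over one time window covering the whole run, to include late regrowth.
3. Convert these to percent inhibition against the same plate's solvent control.
4. Compare all 14 at each shared concentration, giving the mean and SD if you have replicates. Some flavonols can inhibit S. aureus less at higher doses, so one concentration could misrank them. This varies between labs, so check your curves.

Add MIC as a second column for comparison with the literature, using "greater than" for those that never stopped growth and noting any growth above an MIC. IC50 is only worthwhile where inhibition rises with dose and spans 50%. Footnote precipitating wells, and put all the curves in an appendix.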